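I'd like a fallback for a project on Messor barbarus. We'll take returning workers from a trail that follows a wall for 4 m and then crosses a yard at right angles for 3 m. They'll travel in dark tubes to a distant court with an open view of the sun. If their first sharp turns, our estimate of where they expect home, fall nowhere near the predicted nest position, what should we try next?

Many people would blame a lost compass reference, but your court leaves the sun in view.

I would start with the corner in the trail. Wherever a remembered route changes direction, an animal that is following it correctly can swerve as abruptly as one that has begun casting about. Only what it does afterwards separates the two.

Your turning points might therefore mark where workers exchange the wall's bearing for the yard's. Read as nest estimates, they would make competent navigators look hopeless. Displaced Veromessor pergandei can make just this switch with neither trail scent nor known scenery. For Messor it is a suspicion, but a cheap one to check.

Before changing sites or adding colonies, find out where the ants head after turning. Film for at least five minutes, and longer if they are still running straight. Divide the tracks at turns of more than 60° that persist for 20 cm, measure each segment from its own start, and run a Rayleigh test across ants on each successive segment. If they are retracing, second segments should cluster on the homeward bearing across the yard. Scattered headings would fit search, although a small sample can hide a direction. Don't insist on a full 4 m first run. Veromessor can turn after only 40–80% of the leg, so let the bearing decide.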